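Two antibodies, one against CD4 T cells and one against CD8 T cells, can each lower survival in certain virus-infected mice. Given together, they can leave survival near normal. The reason is unknown, though possibly each subset does damage when the other is gone.

Talin, a protein that folds back on itself, offers another reversal. Deleting one of its proven binding domains can increase the amount of partner it captures, possibly because the molecule opens and other sites become available.

In both, a removal seems to change how the remaining parts behave, so losses cannot simply be added up.

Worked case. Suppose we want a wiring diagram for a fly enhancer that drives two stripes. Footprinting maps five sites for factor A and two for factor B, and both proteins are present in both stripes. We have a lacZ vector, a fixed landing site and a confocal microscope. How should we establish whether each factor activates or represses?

The two groups of sites correspond to the two cell subsets, and expression to survival. Mutating A's sites could free B to silence a stripe, as cutting talin may free its hidden domains, although here the freed activity lowers the signal. We would draw an activating arrow that might not belong.

Sites whose loss abolishes a stripe may be blocking a repressor, and that repressor's sites can look idle or weakly activating alone. So build the wild type, both singles and the double. Score each stripe separately against a co-stained reference in one batch.

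Calculate B's effect twice: B mutant minus wild type, and double minus A mutant. Where mutating A lowers expression, a first value near zero or slightly negative with a clearly positive second indicates counter-repression. Two positive values indicate an ordinary repressor opposing an activator. Without rescue, A remains a plausible activator. Draw neither factor's role before obtaining both values.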